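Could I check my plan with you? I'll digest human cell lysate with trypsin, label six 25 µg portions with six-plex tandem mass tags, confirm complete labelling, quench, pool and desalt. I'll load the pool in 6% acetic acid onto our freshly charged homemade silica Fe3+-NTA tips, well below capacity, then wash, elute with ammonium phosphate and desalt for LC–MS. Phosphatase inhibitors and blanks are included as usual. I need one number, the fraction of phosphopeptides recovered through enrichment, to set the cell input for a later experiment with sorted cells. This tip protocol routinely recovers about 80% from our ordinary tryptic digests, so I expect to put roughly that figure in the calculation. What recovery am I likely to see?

The 80% figure comes from unlabelled digests, so the question is whether anything in this workflow changes what the tips capture and release. Overloading and depleted metal are addressed by fresh tips run well below capacity. Desalting the pool should remove labelling buffer, quenched reagent and most small competing inhibitors, and confirming complete labelling rules out a mixture of partly tagged forms.

Desalting does not remove the tags themselves. Every peptide now carries a bulky group of about 229 Da on its N-terminus and on each lysine. The phosphate is intact and the tag's basic amine roughly preserves the charge in acid, so I would still expect enrichment to work. However, the peptides are larger and more hydrophobic, and their basic groups sit differently relative to the phosphate. That could weaken capture, particularly for singly phosphorylated peptides. It could also increase sticking to silica, frits and plastic, which aqueous acetic acid and ammonium phosphate would do little to reverse. These mechanisms mostly point towards loss, and spare capacity does not correct either weak binding or incomplete elution.

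If recovery remained at 80%, you would see many phosphopeptides, high enrichment specificity, consistent reporter ratios and clean blanks. If it fell to half that, you could see all the same things, because the six channels are pooled and suffer losses together. Nothing in the described run measures the amount going in against the amount coming out. Yet a true recovery of 40%, for illustration, would mean needing twice as many sorted cells.

I would expect recovery below your usual 80%, although the facts do not support a particular figure. Measure it before fixing the cell input. Tag a varied mixture of heavy-isotope phosphopeptide standards, add equal amounts to matched aliquots of the pool either before enrichment or after elution, and compare their precursor signals, normalised to the endogenous phosphopeptides. Do this at about the peptide load expected from the sorted cells, since adsorptive losses weigh more at low input, and use that recovery in the calculation.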